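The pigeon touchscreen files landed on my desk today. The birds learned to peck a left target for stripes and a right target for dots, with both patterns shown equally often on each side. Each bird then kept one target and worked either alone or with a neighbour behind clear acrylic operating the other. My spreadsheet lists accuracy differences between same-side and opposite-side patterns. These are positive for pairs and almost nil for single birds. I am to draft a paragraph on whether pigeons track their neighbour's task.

Every training trial ended in a peck, so these birds never learned to let a pattern pass. A lone pigeon that always pecks its remaining target gets 50% wherever the pattern appears. That alone could produce my nil difference, along with a convincing interaction.

I need the raw logs. For each bird and condition, I will calculate H, the peck rate to its own pattern, and F, the rate to the other pattern. Accuracy is (H + 1 − F)/2. If both rates approach one, the baseline tells me nothing.

In that case, we teach withholding with central patterns, first with errors prevented and then with errors allowed, rewarding correct pecks and correct waits. We stretch the wait from one second to the full window, then repeat every condition, confirming that H stays well above F.

A side effect in lone birds would then show that no neighbour is needed. The evidence for that outcome is thin and mixed, so our own retest must decide. If the baseline fails and we cannot retest, my paragraph will say that the question remains open.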